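Calcium indicators are meant to report when neurons fire. In the mouse dentate gyrus, however, heavy expression of slow indicators increases excitability, possibly through calcium buffering. Seizures can develop and subside between an early check and a final one.

Probes for the lipid PI3P are meant to mark endosomes, the cell's sorting stations. They also withhold that lipid from its normal users, breaking up the central recycling compartment while cargo release looks normal. Both tools change their targets in ways that routine inspection misses.

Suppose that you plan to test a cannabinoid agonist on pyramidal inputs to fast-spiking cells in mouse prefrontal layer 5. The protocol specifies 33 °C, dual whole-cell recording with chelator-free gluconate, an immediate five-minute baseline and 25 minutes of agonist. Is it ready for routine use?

This tool, too, reaches inside working cells, where it could change function without obvious damage. Pipette solution stands in for the expressed probes, and healthy spikes could reassure you as falsely as normal cargo release. Any upward drift would conceal inhibition.

In rat somatosensory layer 5A, presynaptic dialysis seems to raise release probability without chelator, nearly doubling responses over 20–30 minutes. The equivalent layer 2/3 connection is stable, so drift in your preparation remains a suspicion. Settle it first:

1. Note each break-in time and record without drug for 50 minutes, giving spike pairs every 7–10 seconds.
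2. Compare early and late sweeps. Growth with fewer failures and a reduced paired-pulse ratio suggests increased release.
3. If responses drift, hold the interneuron for at least 45 minutes and patch another connected pyramidal cell. Separately, replace the interneuron. The replacement that restarts the drift identifies its likely source.
4. Time any wait from that cell's break-in, and obtain 50–100 steady baseline sweeps before adding agonist.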